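Fixing isolated nerve terminals is supposed to preserve them for imaging one by one. I read that formaldehyde instead sticks them together, probably because its reactions continue after quenching, so unrelated particles can pass for synapses.

In sea urchin embryos, routine fixation destroys the fine threads carrying most of the signalling protein Ephrin, while cell bodies still stain well. My note on both: a believable structure can be partly the preparation's work. Now for my own job.

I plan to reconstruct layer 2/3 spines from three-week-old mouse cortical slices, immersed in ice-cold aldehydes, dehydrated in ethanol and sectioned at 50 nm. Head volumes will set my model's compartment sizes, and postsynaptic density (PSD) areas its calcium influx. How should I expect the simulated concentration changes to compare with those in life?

All my dimensions come through one chemical treatment, and such treatments can rearrange some components while leaving others. My watery heads may be vulnerable, like the threads, and my PSDs durable, like the cell bodies. The direction I have to look up, since clumping makes things bigger: heads prepared my way can lose nearly half their volume with PSDs unchanged. My concentration changes could be 1.8-fold too high.

Reports are mixed, so I'll high-pressure freeze tissue from the same mice and compare heads and PSDs separately, in roughly 300 profiles per condition. Meanwhile, I'll multiply head diameters by 1.22 and volumes by 1.81, and leave PSDs alone.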